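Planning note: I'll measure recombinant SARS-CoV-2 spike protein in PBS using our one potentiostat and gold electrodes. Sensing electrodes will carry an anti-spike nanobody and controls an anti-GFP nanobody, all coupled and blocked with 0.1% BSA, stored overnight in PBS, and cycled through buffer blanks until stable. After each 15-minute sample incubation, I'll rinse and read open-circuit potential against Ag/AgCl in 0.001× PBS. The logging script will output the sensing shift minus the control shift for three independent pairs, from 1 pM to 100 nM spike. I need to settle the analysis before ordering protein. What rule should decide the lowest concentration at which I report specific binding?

At 1 pM in plain PBS, some spike may be lost to tube walls, and some bound protein will leave during rinsing. Both losses reduce sensitivity without creating binding, so I can report nominal concentrations. Diluting PBS a thousandfold extends the Debye length to roughly 24 nm, enough to sense protein on a nanobody. It also leaves little buffering and makes carryover or reference leakage important. Stable blanks and control subtraction limit those effects, although sequential readings on one potentiostat leave some drift that my threshold must include.

Spike can also land on BSA, on gold exposed during storage and washing, or on the nanobody outside its binding site. Subtraction removes this only if both surfaces adsorb it equally and convert it into equal voltages. Different nanobodies can differ in charge and coupling density, so I cannot assume that. A mismatch could give a reproducible, concentration-dependent difference in all three pairs, and buffer blanks would never expose it. The script would also give the same output whether the sensing electrode rose or the control fell. A rule based only on three blank standard deviations therefore cannot establish specificity.

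I need two changes. I will save each electrode's potential, including a buffer series as long as the titration. I will also run three fresh pairs with spike preincubated with a constant, saturating excess of soluble anti-spike nanobody, baselined in that competitor alone. This should suppress binding-site capture while largely preserving nonspecific adsorption, so I will order enough protein for both titrations.

I will report the lowest tested concentration at which all three pairs depart from the time-matched blank difference by more than three blank standard deviations in the same direction, the sensing electrode drives the change, and competition removes most of it, with the 95% interval for that reduction excluding zero. The next higher concentration must also pass, so a response only at 100 nM stays provisional. Without competition, the risk of mistaking unequal adsorption for recognition is too large for me to call any concentration specific.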